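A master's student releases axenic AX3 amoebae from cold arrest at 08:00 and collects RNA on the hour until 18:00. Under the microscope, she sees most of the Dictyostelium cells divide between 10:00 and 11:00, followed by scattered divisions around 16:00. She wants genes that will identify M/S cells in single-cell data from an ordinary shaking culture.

1. Which samples should she compare?

She should keep genes peaking at 13:00–15:00, or 5–7 hours after release, that significantly exceed their level in the 11:00 growth sample. She should check these provisional windows against her single-cell markers.

2. Why not center on the morning division?

Despite its synchrony, it poorly reflects normal M/S expression. G2 growth genes peak by 11:00, so her signature could come out reversed.

3. Why not center on 16:00?

Transcripts peak before cells visibly divide, and M/S markers have fallen sharply by then.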